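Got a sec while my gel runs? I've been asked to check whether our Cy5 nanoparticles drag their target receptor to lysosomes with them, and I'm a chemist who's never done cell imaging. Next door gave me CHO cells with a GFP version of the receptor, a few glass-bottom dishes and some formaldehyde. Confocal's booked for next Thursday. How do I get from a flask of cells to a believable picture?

You'll feed the cells particles, fix them at a few times, and stain the lysosomes. The catch is that GFP goes dark in acid and gets digested there while Cy5 survives, so successful delivery can look like particles without receptor. GFP can stay dark even after fixation and storage in PBS. Opening the membranes with the detergent saponin can bring it back, probably by letting neutral buffer in, and leupeptin slows the digestion. Order both today, plus BSA, Hoechst, a LAMP1 or LAMP2 antibody that recognises hamster, and a matching Alexa Fluor 568 secondary.

On Monday, ask next door to help you seed about 150,000 cells per 35 mm dish. Aim for six dishes: particles for 30 minutes, particles for four hours with and without leupeptin, no particles with and without leupeptin, and untargeted particles with leupeptin. An eight-well glass slide works if you're short, and leaves room for single-colour controls.

On Tuesday, pretreat the relevant dishes with 100 µM leupeptin for two hours and keep it present throughout. Add particles at your usual working dose for 30 minutes at 37°C, wash, and either fix or return to fresh medium until four hours. Fix in 4% formaldehyde in PBS for 15 minutes in the hood, then rinse three times. Never let the cells dry.

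On Wednesday, block for 30 minutes in PBS with 1% BSA and 0.05% saponin. Use the same buffer for an hour each of primary and secondary, washing after both. Add 1 µg/ml Hoechst for ten minutes and refrigerate in PBS under foil. If detergent would wreck your particles, skip the antibodies and instead preload lysosomes overnight with 0.1 mg/ml fixable red dextran, washing it out three hours before dosing. In that case, image the particles first, then reimage GFP in the same fields after 20 minutes in the saponin buffer, so you don't miss hidden receptor.

On Thursday, ask for a 63x oil objective and sequential channels, and keep settings constant without saturating. Image about 30 cells per condition and measure the fraction of GFP inside lysosomes in Fiji. The believable result is three-colour spots, with more lysosomal receptor after targeted particles than with leupeptin alone, holding up over three separate runs.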